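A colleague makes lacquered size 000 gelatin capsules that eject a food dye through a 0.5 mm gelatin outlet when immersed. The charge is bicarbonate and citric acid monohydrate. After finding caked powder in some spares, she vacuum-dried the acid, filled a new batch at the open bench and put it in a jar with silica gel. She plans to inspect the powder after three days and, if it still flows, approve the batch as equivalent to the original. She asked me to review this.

Approval based on loose powder would pass capsules that may burst at less than half the original pressure. Lacquer admits little water, so the water removed from the acid was helping to make gas. Pressure now builds slowly, and the immersed outlet seems to soften during the wait, giving way later and more easily. Drying the acid also fails to prevent deterioration when filling happens in room air, and silica gel makes the shells brittle.

She should remake the batch with undried monohydrate, using about 420 mg per capsule of a 1.2:1 mixture of bicarbonate to acid by mass. Mixing, filling and sealing with UV-curing glue should all happen at 15–19% relative humidity. The capsules should be heat-sealed into foil in that atmosphere and kept at room temperature with no desiccant.

After three days she can expect similar pressure with slower firing. Support for this is limited, so she should take pressure traces from at least five fresh and five stored capsules and compare their burst pressures with what ejection requires.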